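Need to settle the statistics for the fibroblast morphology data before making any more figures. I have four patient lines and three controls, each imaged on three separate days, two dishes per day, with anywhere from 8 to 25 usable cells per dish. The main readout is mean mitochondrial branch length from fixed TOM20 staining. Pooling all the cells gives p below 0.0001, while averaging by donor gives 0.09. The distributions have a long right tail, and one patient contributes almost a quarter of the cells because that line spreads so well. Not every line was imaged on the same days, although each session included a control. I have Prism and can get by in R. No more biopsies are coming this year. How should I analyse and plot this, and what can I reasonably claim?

Treat donor as the experimental unit, giving four versus three. The pooled p value counts related cells as independent, so 0.09 is much closer to your real evidence.

- Log-transform each cell's mean branch length to handle the tail.
- In R, use lmerTest to fit `lmer(log(length) ~ group + session + (1|donor) + (1|donor:session) + (1|dish))`, with session as a factor and unique dish IDs. This handles day effects and stops the well-spread line dominating.
- Use emmeans with Kenward-Roger degrees of freedom to report the patient/control ratio and 95% confidence interval. Commit to this before seeing the result.

If the model won't fit, or estimates zero donor variance, average the logs by dish, then day, then donor, and run Welch's t test in Prism, noting that this ignores session effects. Avoid Mann-Whitney, which cannot get below a two-sided 0.057 here.

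Make a SuperPlot on a log axis, with one column per donor, faint cells, larger day means and a bar for each donor mean. Also check branch length against cell area, since flatter cells can segment differently.

If the interval includes one, write that branches were an estimated X% longer or shorter in patients, but that this small cohort does not establish a difference. More cells will barely help, whereas rescuing a known defect in the existing lines could.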